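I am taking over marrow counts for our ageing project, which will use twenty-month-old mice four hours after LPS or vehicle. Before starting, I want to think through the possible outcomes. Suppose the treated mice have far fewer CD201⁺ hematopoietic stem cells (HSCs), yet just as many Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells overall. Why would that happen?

That pattern is established in young adult wild-type C57BL/6 mice four hours after 35 μg intraperitoneal LPS. CD201 drops inside a gate whose total stays put, so insisting on CD201 yields an apparent loss. Probably the same HSCs dial the marker down. I can't rule out some CD201⁺ HSCs leaving while CD201⁻ progenitors pick up Sca-1 and fill their places.

Old mice fall outside the conditions where totals are known to hold, so I need to look for myself. I'll put Sca-1 and CD201 in one panel, with no fewer than four animals per group. I'll log the conventional count, keeping CD201⁺ percentage, CD201⁺ count and CD201 intensity apart from it.

Then I'll divide treated by vehicle counts three ways: conventionally, with CD201 also required, and with CD201 standing in for Sca-1. That tells me whether my answer depends on gating, without identifying the cause or the true HSCs. If the ratios match, I'll keep my usual gate for phenotypic counts. If they split, I'll show all three and transplant before claiming that old mice lose HSCs.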